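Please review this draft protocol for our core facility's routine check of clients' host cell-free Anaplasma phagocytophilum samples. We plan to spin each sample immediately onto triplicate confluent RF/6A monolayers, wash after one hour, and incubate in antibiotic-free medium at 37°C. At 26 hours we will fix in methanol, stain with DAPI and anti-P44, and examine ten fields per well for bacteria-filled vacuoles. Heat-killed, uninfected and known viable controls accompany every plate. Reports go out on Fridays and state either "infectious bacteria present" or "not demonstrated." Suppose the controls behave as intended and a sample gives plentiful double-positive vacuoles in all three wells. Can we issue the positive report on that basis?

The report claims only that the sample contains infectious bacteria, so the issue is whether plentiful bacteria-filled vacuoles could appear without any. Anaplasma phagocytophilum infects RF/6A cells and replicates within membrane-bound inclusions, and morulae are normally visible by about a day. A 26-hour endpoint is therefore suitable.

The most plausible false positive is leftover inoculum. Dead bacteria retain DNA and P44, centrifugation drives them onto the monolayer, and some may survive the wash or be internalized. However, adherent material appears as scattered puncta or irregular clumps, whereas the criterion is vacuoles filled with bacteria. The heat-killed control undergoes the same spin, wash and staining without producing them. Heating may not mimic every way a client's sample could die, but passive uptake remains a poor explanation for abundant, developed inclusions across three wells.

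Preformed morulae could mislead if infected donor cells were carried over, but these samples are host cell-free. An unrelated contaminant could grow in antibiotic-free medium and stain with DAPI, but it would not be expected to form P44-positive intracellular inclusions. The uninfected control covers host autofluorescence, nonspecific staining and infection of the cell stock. Splashes from the viable control are unlikely to seed all three sample wells heavily while sparing the negatives.

That leaves the endpoint. Nothing in the protocol confines the infection to one round, so would it matter if some vacuoles had released their bacteria before fixation? Emptied vacuoles would drop out of the count, and their progeny could start new ones in nearby cells. The number seen would then no longer match the number of infectious organisms added, which would matter for a titer. But any secondary vacuole descends from a primary one, and that required an infectious bacterium in the inoculum. Either kind supports the statement being made, and whatever has been lost, plenty remain in this sample.

Examining only ten fields could miss a weak sample, but "not demonstrated" already allows for that. Friday reporting has no bearing either, since samples are inoculated immediately and fixed on schedule. With the controls behaving as intended, the facility can issue "infectious bacteria present" using the protocol as drafted.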